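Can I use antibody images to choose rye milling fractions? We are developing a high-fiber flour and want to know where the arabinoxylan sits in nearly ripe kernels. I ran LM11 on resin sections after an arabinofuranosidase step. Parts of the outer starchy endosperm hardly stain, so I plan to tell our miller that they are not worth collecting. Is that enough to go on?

No, you could be discarding useful fiber. Your enzyme clips off arabinose but cannot remove acetyl groups, which may still keep LM11 off the backbone. Differentiated oat has several layers below the aleurone that look empty after digestion and become strongly positive with alkali. That knowledge is qualitative and may not transfer to rye, so test your own kernels.

Pretreat serial sections with 2 M urea for 30 minutes and rinse. Compare NaOH against your digest and against buffer. A reasonable first attempt is 0.1 M at room temperature for 30–60 minutes, but vary both dose and duration, settling on the least that levels off the signal without harming sections. Wash in PBS until neutral, then block and stain as usual.

Judge the doubtful areas individually under one exposure, and take locations from the alkali slides. Any new staining should vanish after xylanase, and also when LM11 is premixed with wheat arabinoxylan. Finally, get a sugar analysis of the fractions before advising the miller, since fluorescence cannot tell you how much each contains.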